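"No plaques, so the drug killed them" can be a misreading. Toxoplasma with defective mitochondrial DNA repair can survive atovaquone, but need about twelve days, instead of the usual week, to clear visible patches in host cells.

"No polymer, so the construct is broken" can be another. Leaves given genes for the bioplastic PHB may contain none detectable when fluorescent reporters peak. It is measurable by day thirteen, after a second gene delivery, probably in part because it builds up slowly.

Both verdicts are passed before a slow process has had its chance.

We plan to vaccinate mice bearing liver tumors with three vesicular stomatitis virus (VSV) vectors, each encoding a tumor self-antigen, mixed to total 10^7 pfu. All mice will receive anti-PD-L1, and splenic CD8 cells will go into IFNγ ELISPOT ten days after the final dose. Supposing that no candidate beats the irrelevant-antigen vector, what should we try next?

The plan allows unfamiliar responses only as long as a robust one needs, so delay and failure would give identical wells.

| Case | Sets the date | Runs late | False verdict |
|---|---|---|---|
| Parasites | Normal growth | Growth under drug | Dead |
| Leaves | Reporter | Polymer | Inactive |
| Vaccine | Antiviral cells | Self-reactive cells | Not immunogenic |

Moving on to new antigens could therefore waste a good one. CD8 responses to VSV-encoded tumor self-antigens can strengthen after the antiviral peak, and at pooled doses can be negative on day 10 but positive on day 30. Unlike the leaf protocol, this involves no extra delivery. The evidence is limited, so the date is provisional.

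- Repeat with a harvest about 30 days after the final dose.
- Include same-day vector and blockade-only controls.
- Sample later if counts are marginal but climbing.
- Retest remaining negatives separately at 10^7 pfu before replacing them.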